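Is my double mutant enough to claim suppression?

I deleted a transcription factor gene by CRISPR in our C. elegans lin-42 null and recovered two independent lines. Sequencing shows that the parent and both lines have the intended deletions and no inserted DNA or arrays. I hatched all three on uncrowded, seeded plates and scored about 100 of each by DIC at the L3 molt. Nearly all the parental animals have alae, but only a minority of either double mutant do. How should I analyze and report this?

You can use the standard comparison with the parent. The time to distrust a drop like this is when an integrated multicopy hypodermal reporter has come along with the candidate mutation. Markers such as scm::gfp and mlt-10::gfp can remove most precocious alae from lin-42 nulls on their own, and the result then has to be confirmed without the marker. Your sequencing shows that none of these strains has an array, so you already have the unmarked comparison and need no reporter controls.

Start by checking your plate and staging notes. Starvation also suppresses lin-42 phenotypes, so confirm that food lasted until scoring. Vulval invagination marks the L3 molt in nulls that keep growing. If you used that landmark, make sure you have followed some double mutants through their molts to validate it for them too.

Next, tabulate absent, partial and complete alae for each strain, keeping the two edited lines separate. Use animals that reached the L3 molt as the denominator. Roughly three quarters of lin-42 nulls arrest as young larvae, and those should not be entered as lacking alae.

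Then make two 2 × 2 tables for each line against the parent. One compares any alae with none, and the other compares complete alae with everything else. Apply Fisher's exact test to each. Both are useful because a mutation can change how complete the alae are without much changing how many animals have them.

Finally, report the raw counts, fractions, confidence intervals and full genotypes. Your sample size gives a margin of about ten percentage points for a fraction near one half, which is ample for a difference as large as you describe.

If the tests support the drop in both independent lines, go ahead and write that deleting the gene suppresses the precocious alae of the lin-42 null.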